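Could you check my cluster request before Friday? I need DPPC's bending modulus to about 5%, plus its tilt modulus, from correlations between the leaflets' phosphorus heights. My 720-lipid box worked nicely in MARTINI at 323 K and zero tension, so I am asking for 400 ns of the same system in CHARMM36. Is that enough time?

Request about 1,800 lipids and a microsecond or more. DPPC leaflets decouple at qd ≈ 0.82 nm⁻¹ in CHARMM36, against 1.1 in MARTINI. Your box therefore retains only two wavevector magnitudes below the fitting limit of 0.9qd, regardless of run length. You need at least four.

Fit the leaflet cross-spectrum, C(q) = Re⟨h₊(q)h₋(q)*⟩, to L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where L is the box side. Keep qd free alongside both moduli. This sizing rests on sparse evidence, so confirm that four magnitudes remain below your fitted limit.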